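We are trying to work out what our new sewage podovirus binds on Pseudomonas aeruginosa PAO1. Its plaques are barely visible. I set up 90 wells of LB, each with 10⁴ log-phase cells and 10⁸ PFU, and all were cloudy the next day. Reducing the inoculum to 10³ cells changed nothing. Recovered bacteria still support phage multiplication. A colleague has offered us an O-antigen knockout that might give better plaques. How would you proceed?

Change the medium before changing the strain. Your survivors remain sensitive, which suggests that LB leaves too little receptor accessible for efficient killing. The knockout might improve plaques, but it can also steer selection towards mutations unrelated to attachment.

Track wild-type growth for 24 hours at 37°C from 10⁵ CFU/mL, with and without phage at MOI 1. Include LB and MOPS containing 20 mM acetate, calcium and iron. Sputum medium or oxygen limitation with nitrate are other options. Pick a condition in which cultures visibly clear and the infected curve's area is a small fraction of the control's. Use it for everything afterwards, including precultures and retests, or mutants and parent may look alike again.

Repeat your plate with 10⁴–10⁵ cells per well for 36–48 hours, aiming for 20–80 clear wells. Streak independent survivors three times, confirm resistance and sequence them with the parent. Then verify lost adsorption and its restoration by complementation.

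This has worked for a few related phages, but not consistently across labs, so treat your growth curves as the test.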